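A hasty reader would say that tissue matrix loses crosslinks when given peroxidase and peroxide, since the fluorescence that reports them falls. In fact the matrix's own glow is fading, possibly through oxidation, and masking any gain. A starting value cannot correct for a background that changes after it is recorded.

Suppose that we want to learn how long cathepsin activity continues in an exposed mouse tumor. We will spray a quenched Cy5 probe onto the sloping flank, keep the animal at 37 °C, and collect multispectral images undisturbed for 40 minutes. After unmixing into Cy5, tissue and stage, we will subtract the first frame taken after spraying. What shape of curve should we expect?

This plan also trusts its first reading to represent the background throughout. Whenever that background dwindles, its loss is deducted from the real increase. Quenching is incomplete, so intact probe corresponds to the glowing matrix, and activation to crosslinking. As probe drains down the flank or is consumed, expect the curve to rise too slowly, and perhaps to flatten early, suggesting that the enzyme has stopped.

Unlike the matrix assay, this one records whole spectra, and intact probe can emit a measurably different spectrum from activated probe. Unmix it as its own component. Take the intact reference from probe on skin immediately after application, and the activated reference from tumor at its peak, around 30 minutes. Subtract the matching autofluorescence from both, fit every frame with these two plus tissue and stage, and plot only the activated component. The shift is established for just one probe and instrument, so confirm that your peak-normalized references differ by more than replicates do.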